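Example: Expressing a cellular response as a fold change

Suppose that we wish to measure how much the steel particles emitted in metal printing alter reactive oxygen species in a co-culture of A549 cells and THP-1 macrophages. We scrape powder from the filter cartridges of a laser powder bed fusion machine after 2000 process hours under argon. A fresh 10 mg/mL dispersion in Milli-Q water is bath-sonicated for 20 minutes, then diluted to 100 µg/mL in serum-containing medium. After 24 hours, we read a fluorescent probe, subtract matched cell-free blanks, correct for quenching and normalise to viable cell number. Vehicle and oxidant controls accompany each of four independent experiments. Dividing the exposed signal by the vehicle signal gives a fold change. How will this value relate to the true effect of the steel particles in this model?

Fluorescent oxidant assays were developed largely for soluble compounds, so they assume a test material that is transparent, does not react with the probe and is free of biological contaminants. Steel dust can absorb light and promote probe oxidation, but your quenching correction and matched blanks address those effects. Blanks cannot perfectly reproduce the inside of a cell, although nothing here suggests a residual error large enough to overturn a clear response.

Biological cleanliness deserves a separate look, because endotoxin would activate the THP-1 macrophages and escape both corrections. As a rough estimate, reaching 0.1 ng/mL, where sensitive macrophages can begin releasing cytokines, would take 1 ng of endotoxin per mg of powder at your dose. A substantial change in oxidant signal across a mixed culture would probably need more, especially as A549 cells respond weakly to endotoxin.

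Such loads are plausible in dusts from soil, ambient air or wet machining. Your particles, however, arise largely from molten or vaporised metal, at temperatures that destroy endotoxin, and then collect in dry argon. The 2000 hours sound long, but bacteria cannot grow on a filter without water. Handling could add traces, while a fresh Milli-Q dispersion, diluted a hundredfold, offers little opportunity for more. Endotoxin is therefore unlikely to contribute appreciably.

Your fold change should be a reasonable estimate of the true effect of these particles in this model, with no substantial bias expected in either direction. A value of 2, for example, would mean roughly twice the probe-detectable oxidant activity per viable cell. Report it as the response to the collected, dispersed powder at a nominal 100 µg/mL after 24 hours, including the effect of any metal ions it releases.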